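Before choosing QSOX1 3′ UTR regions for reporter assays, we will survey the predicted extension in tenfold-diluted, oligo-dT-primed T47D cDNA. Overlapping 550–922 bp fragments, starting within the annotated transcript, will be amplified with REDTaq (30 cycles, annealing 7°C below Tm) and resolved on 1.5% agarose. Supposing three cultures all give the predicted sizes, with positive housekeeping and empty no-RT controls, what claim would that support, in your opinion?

Products of the predicted sizes from three cultures would indicate that QSOX1 transcripts in T47D cells continue beyond the annotated end and through the surveyed region.

The main alternative is genomic DNA, which would give identical bands across an intronless UTR, but the empty no-RT controls exclude that. An independent neighbouring transcript is an unlikely explanation, because the first fragment is anchored in annotated QSOX1 sequence and the rest overlap it in a chain. Annealing 7°C below Tm is slightly permissive, but mispriming would hardly produce the predicted size for fragment after fragment.

The straightforward reading holds: T47D cells express RNA spanning the predicted extension, consistent with a longer QSOX1 3′ UTR. Endpoint PCR does not measure that form's share of QSOX1 mRNA or locate its poly(A) site, but neither is needed to pick candidate regions. It would be reasonable to take these fragments into reporter assays, sequencing the inserts as usual during cloning.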